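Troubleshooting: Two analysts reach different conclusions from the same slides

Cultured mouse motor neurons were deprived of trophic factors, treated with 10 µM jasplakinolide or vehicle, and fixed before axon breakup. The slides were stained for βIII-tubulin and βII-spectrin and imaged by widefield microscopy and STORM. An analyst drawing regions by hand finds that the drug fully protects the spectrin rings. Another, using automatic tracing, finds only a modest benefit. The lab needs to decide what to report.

Possible cause: The analysts may be treating spectrin-free stretches differently. Hand selection tends to skip them, inflating protection, while automatic tracing counts them as disordered. In sensory neurons, this dose produces such stretches while preserving rings elsewhere, whereas early NGF withdrawal disturbs the rings and leaves coverage unchanged.

Check: Overlay the channels and look for missing spectrin along continuous, sharply focused tubulin. The effect is not established in motor neurons, so also examine fed cultures exposed to drug or vehicle for equal times.

Remedy: Agree on one set of axons chosen by tubulin, within a zone that is clearly periodic in healthy controls. In DRG cultures, that means distal axons. Register and binarize the widefield images, then measure coverage as the share of tubulin centerline length that contains spectrin.

Next, autocorrelate 1,900 nm STORM segments binned at 10 nm. From each axon's mean curve, record the value near 190 nm minus that near 95 nm, both including and excluding empty segments. Publish coverage beside this amplitude. Normal amplitude with low coverage indicates preserved rings with local spectrin loss.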